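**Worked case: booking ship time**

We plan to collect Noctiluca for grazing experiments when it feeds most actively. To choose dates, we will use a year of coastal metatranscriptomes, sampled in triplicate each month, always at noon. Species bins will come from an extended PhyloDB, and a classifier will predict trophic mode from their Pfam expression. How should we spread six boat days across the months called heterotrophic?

Daily expression rhythms might seem the obvious worry, but sampling at noon keeps clock time constant. More important is that every replicate shares one upstream choice. Variation from anything held fixed is invisible among repeats, so their agreement exaggerates certainty. Rabbits immunized together, for instance, cannot reveal that another cohort given the same vaccine may make antibodies of different potency, for unknown reasons.

Here the fixed element is the database. The boat could be booked for a feeding season that exists only in that analysis.

With the same reads and classifier, Noctiluca can appear to turn heterotrophic in summer under one reference and stay phototrophic under another, probably because reference gaps resemble silent genes. Before booking, repeat the binning with EukProt at identical settings, taking each month's majority call within each database. Check even agreed calls against the bins' photosynthetic and digestive pathway expression, remembering that temperate Noctiluca is a known heterotroph. Concentrate the days only if both databases and the pathways support a season. Otherwise, spread them through the year.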